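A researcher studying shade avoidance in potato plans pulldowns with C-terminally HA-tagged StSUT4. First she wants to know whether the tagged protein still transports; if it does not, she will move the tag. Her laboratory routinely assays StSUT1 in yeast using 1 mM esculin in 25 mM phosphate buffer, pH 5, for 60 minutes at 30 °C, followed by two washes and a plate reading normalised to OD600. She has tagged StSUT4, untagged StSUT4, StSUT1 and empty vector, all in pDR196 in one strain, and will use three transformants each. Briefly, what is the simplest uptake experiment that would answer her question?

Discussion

The deciding comparison is tagged against untagged StSUT4, and it only works if the untagged protein gives a signal clearly above empty vector. The shared vector and strain make that comparison fair, and three transformants each are enough to detect a substantial loss of function. A pH of 5 also suits a proton-coupled transporter, so neither replication nor acidity needs changing.

The substrate is less secure. Esculin is a coumarin glucoside that StSUT1 and its close relatives accept in place of sucrose, but this tolerance is not shared across the family. StSUT4 belongs to a different clade, whose members are generally more selective and may carry little or no esculin. The routine assay could therefore give bright StSUT1 cells and background readings for both StSUT4 constructs, which would say nothing about the tag. Longer incubation would not fix a failure to recognise the substrate, whereas using sucrose avoids the question.

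Localisation could also weaken the signal, because SUT4 proteins partly reside on internal membranes. However, some plasma membrane delivery is expected with strong expression in yeast, and the untagged control tests whether it is enough. Their modest affinity argues for millimolar sucrose and a sensitive radiolabel measurement.

She should therefore measure uptake of carbon-14 sucrose in all four sets of transformants. Washed cells at equal density, in her pH 5 buffer at 30 °C, receive about 1 mM labelled sucrose and are sampled at intervals over ten minutes by rapid filtration, cold washing and scintillation counting. The one precaution is to use a strain lacking secreted invertase, such as SUSY7, since labelled hexoses would otherwise enter independently of StSUT4.

If both StSUT4 slopes are similar and clearly exceed empty vector, she keeps the tag. If only the untagged protein transports, she moves it. If neither does, the tag remains untested. This is considerably more likely than esculin to give her an interpretable answer.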